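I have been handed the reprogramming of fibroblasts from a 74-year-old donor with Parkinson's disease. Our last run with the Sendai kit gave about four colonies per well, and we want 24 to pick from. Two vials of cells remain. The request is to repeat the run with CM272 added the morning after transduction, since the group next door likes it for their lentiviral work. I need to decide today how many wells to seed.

What stands out is that an interferon-inducing drug would be going onto a vector that depends on RNA replication. CM272 helps the factors bind chromatin, but it cannot reprogram anything alone. If antiviral genes shut Sendai down, there are no factors left to help. I must allow for zero colonies in treated wells, and doubling their number would not protect me.

I will therefore leave the drug out of production and proceed as follows.

First, I size the run from untreated yield. Dividing 24 colonies by four per well gives six wells, and I will seed nine for margin.

Second, if cells are left over, I titrate CM272, starting at 200 nM for 48 hours. I want less H3K9me2 relative to total H3 with proliferation intact. There is little headroom, since roughly one and a half times that dose can halve growth.

Third, I measure OAS1, MX1 and MX2 against vehicle. A rise reinforces my decision.

Fourth, I confine the combination to a pilot of three treated and three vehicle wells, following vector RNA and viability through the first week. The evidence for this failure is thin, and interferon is only the probable cause. Falling vector RNA in healthy treated cells would point to restriction rather than toxicity.

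Fifth, around day 30, I divide alkaline phosphatase-positive colonies by cells seeded in each arm.

Could I treat first and wash out? That is untested, and antiviral genes are already on after 48 hours. Waiting does not obviously help either, because H3K9me2 returns within two days.

If this donor really needs a boost, I will use the second vial with episomal plasmids and treat after transfection. Should integration prove acceptable, I could instead use inducible lentivirus and treat for the 48 hours immediately before doxycycline.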